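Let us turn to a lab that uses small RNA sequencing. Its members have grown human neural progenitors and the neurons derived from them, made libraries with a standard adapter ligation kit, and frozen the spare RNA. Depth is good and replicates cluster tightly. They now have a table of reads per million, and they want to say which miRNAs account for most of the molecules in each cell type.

Ask first what ought to be in that table. Ligation captures some miRNAs poorly, and it does so in every replicate. Other instruments have gaps too: the nCounter human v1 assay can miss miR-124 in neurons where qPCR indicates that it dominates. You cannot assume sequencing has that particular gap, but you will never find its gaps by confirming the top hits.

So list the expected miRNAs, miR-124 among them, and run qPCR on the spare RNA for any that look oddly low. Include two or more anchors, miRNAs with strong signals and matching fold changes by both methods.

For a missed species, estimated reads equal anchor reads times 2^(anchor Cq − target Cq). A target crossing threshold three cycles earlier gets eight times the anchor's reads. Average over anchors within each sample, substitute that value, label it qPCR-derived, and recalculate every share, since the denominator has changed.

Your anchors have ligation and PCR biases of their own. Check the ranking with each separately, and calibrate with synthetic standards if you need exact percentages.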